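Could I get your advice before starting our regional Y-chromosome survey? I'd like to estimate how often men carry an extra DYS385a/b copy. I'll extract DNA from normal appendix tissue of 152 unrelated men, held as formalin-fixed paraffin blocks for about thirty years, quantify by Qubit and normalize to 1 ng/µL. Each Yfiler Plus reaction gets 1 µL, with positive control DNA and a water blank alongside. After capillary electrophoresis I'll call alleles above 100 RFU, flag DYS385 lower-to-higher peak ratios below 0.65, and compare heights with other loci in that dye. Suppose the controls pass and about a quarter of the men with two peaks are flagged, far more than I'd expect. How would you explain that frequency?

I would look first at the formalin. Besides preserving the appendix, it crosslinks DNA and damages bases, and decades of storage add strand breaks. Qubit counts short, damaged double-stranded fragments that cannot template a DYS385 amplicon of roughly 250 to 300 bp. Your intact control DNA and water blank cannot reveal this.

One nanogram represents about 150 Y chromosomes, enough for balanced peaks. If only a tenth are amplifiable, which is plausible in these blocks, each DYS385 copy starts from about 15 molecules. Sampling alone would then put roughly a quarter of ratios below 0.65, with peaks that could still exceed 100 RFU. Comparing other loci won't settle it, because they fluctuate independently and decline with length.

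Fragmentation also favours the shorter allele. With alleles typically only 12 to 20 bp apart, that adds a modest bias, but probably flags few men alone. Paraffin or solvent carryover could inhibit PCR, though it should be minor after good purification.

Your frequency most likely reflects too few amplifiable templates, with true extra copies accounting for a small minority of flags. Expect peak heights to fall with amplicon size and flags to cluster in the weakest profiles. Measure amplifiable male DNA by qPCR with a target of similar length, increase input accordingly, and reamplify. A real duplication keeps the same allele near 2:1, whereas sampling imbalance wanders or reverses. Confirm persistent cases by short-amplicon droplet digital PCR, or use blood or saliva for the survey.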